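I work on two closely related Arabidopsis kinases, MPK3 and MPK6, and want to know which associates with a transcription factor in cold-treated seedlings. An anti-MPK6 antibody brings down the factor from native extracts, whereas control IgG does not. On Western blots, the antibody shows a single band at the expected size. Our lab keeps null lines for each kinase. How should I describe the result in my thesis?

Calling the factor an MPK6 partner now could credit MPK6 with an association that belongs to MPK3. An antibody can distinguish denatured paralogs on a membrane yet capture both from native extract. IgG cannot expose that, because it lacks the binding site responsible. Whether your antibody does this has to be tested.

Grow the mpk6 null beside wild type, chill both and perform identical anti-MPK6 pulldowns. Compare the antibody's target region with MPK3, and obtain a selective MPK3 detection antibody. Probe every input, IgG and IP lane for the factor and both kinases, even if MPK3 is barely visible before enrichment.

If the mutant's input retains MPK3 and the factor but its IP has neither, write that recovery of the factor depends on MPK6. If both come down above IgG without MPK6, write that the antibody cross-reacts and the kinase remains unresolved. MPK6 could still be a partner, and any rise in MPK3 in the mutant input could exaggerate cross-capture. Separate pulldowns of each tagged kinase at comparable expression would then settle the assignment.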